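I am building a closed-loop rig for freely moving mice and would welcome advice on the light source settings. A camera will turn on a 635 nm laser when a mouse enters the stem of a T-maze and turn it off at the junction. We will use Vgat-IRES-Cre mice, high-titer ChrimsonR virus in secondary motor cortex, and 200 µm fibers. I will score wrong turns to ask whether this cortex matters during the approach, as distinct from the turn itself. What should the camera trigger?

Have it gate a 10 Hz train of 2 ms pulses. Set the power to 2 mW at the tip of the patch cable, downstream of any rotary joint, and wait at least two months after injection before testing.

The rate is what protects your comparison. In this preparation, 10 Hz is enough to suppress the surrounding neurons entirely, and faster trains keep them inhibited once the light is off. Triggering by position does not change that. Your camera could cut a 40 Hz train exactly at the junction and the mouse could still begin turning with its cortex suppressed. You might then blame the approach for errors that arose in the turn, even though the laser log looked perfect.

Store the rate as a separate setting for each implant site, always the lowest that silences that site fully. A lateral superior colliculus implant would need 20 Hz, since slower pulses leave it partly active. For the present mice, start the 10 Hz train at stem entry and stop it at the junction.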